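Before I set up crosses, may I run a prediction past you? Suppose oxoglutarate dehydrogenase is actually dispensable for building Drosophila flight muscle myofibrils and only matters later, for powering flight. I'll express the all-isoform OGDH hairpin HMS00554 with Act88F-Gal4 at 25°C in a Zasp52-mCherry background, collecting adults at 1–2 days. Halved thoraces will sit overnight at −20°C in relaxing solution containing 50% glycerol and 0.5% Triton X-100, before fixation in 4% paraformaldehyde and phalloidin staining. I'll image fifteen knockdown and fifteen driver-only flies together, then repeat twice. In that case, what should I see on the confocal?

Let's follow one flight muscle fibre. Act88F-Gal4 switches on the hairpin during pupal development, and OGDH falls while the myofibrils grow. Under our assumption, the fibre still builds normal sarcomeres. It then spends only a day or two in an adult, perhaps short of power, but with little time for secondary degeneration.

Could that energy shortage make it hypercontract or tear during preparation? Once we halve the thorax, Triton opens the membranes and the bath takes over. Standard relaxing solution supplies MgATP and chelates calcium, so relaxation no longer depends on the fibre's mitochondria. Overnight, glycerol prevents freezing and the cold slows proteolysis. Soluble contents wash out, while thin filaments and Z-discs remain until fixation. With prompt immersion in fresh solution, we have little reason to expect selective damage to the knockdown.

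Could the hairpin silence something needed for assembly? HMS00554 is a short hairpin, which offers fewer unintended matches than a long double-stranded RNA. It would have to suppress a relevant gene substantially to alter the structure. That would deserve an independent hairpin or rescue if defects appeared, but it isn't our likeliest outcome.

So we should see knockdown myofibrils that look like the driver-only controls, with straight, parallel phalloidin-stained fibrils of normal width and sharp Zasp52-mCherry Z-discs roughly 3.2–3.4 µm apart. The flies may fly poorly despite that normal appearance. We should confirm OGDH depletion in unextracted muscle before treating normal images as evidence of dispensability.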